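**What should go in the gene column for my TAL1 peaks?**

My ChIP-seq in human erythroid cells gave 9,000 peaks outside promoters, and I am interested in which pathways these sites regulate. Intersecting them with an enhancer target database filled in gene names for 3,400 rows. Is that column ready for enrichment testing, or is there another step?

Fill the other 5,600 rows with the gene whose transcription start site is closest, and keep the database targets for the 3,400. Those databases miss many real connections, so testing only matched rows sacrifices sensitivity. You can expect links to outperform simple proximity only when the blanks are filled too.

Don't stretch enhancers to 1 kb to get more matches, as that tends to make results worse. Run a test that accounts for how much sequence each gene receives, such as Poly-Enrich, and treat individual assignments as tentative.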